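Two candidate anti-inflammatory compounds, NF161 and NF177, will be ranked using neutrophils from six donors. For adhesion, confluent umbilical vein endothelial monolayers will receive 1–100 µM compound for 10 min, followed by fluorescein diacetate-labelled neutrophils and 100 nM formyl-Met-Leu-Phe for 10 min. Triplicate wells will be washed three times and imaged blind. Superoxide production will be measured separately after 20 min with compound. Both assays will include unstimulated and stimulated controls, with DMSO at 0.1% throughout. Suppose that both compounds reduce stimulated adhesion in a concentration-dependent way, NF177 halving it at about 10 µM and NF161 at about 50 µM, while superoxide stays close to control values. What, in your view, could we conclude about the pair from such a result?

Both compounds inhibit stimulated neutrophil adhesion to endothelium, NF177 is roughly five times as potent as NF161, and neither appreciably inhibits superoxide production under these conditions. NF177 is the better candidate on this evidence, provided that the ranking is consistent across the six donors.

The ranking rests on concentration-dependent effects measured in the same assay, with the same donors and blind imaging. Both half-inhibitory concentrations lie within the tested range, although the value for NF161 is nearer the top and will be less well defined. Fitting a curve for each donor and comparing the paired log concentrations will put an interval on the fivefold difference.

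DMSO can itself suppress neutrophil responses, so it is natural to wonder about the control values. That generally takes concentrations nearer 1% or above, however, and here it is held at 0.1% in every well. Any small solvent effect is shared by the controls and all doses of both compounds. It could produce neither the concentration dependence nor the difference in potency.

The preserved superoxide response also shows that the neutrophils remain functional after a comparable exposure, which argues against their being killed or generally disabled. Because compound is present with both cell types during adhesion, the target could lie in either the neutrophil or the endothelium. The pair can fairly be described as inhibitors of adhesion that spare the oxidative burst, with NF177 the one to take forward first.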